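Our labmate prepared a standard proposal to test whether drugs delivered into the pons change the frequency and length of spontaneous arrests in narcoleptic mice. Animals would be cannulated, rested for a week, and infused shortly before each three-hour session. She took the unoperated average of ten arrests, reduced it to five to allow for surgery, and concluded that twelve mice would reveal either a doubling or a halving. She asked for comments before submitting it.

Her control rate may be ten times too high. Pontine cannulation plus vehicle infusion shortly before recording can suppress arrests by roughly 95%, even though intraperitoneal saline leaves them largely intact. The evidence is slim and does not cover other targets or remote infusion, so the revision should include its own check.

1. She should start from 5% of baseline, or 0.5 arrests per session, and also examine 2% and 10%. Half or more of vehicle sessions will probably be empty.

2. She should record pilot animals before surgery, after recovery without infusion, and after vehicle. This separates the implant's contribution from the infusion's and supplies a measured rate to replace the assumption.

3. She should choose the design by the direction of effect. A small crossover can reveal large increases, with every mouse receiving all treatments in random order, four or five days apart. Suppression requires a higher vehicle rate first. Longer recovery, habituation, remote infusion and palatable food are untested options to pilot. She should not rely on a running wheel to preserve arrests.

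4. She should recalculate n = 7.85 × [1/m + 1/(Rm)] / (ln R)², which gives 80% power at a two-sided 5% level. The term m is the vehicle count per mouse summed across sessions, and R is the rate ratio. With m = 0.5, she needs about 50 mice for a doubling and 100 for a halving. Negative binomial simulation from the pilot will show how much session variability adds.

5. She should analyze duration separately, since counts can change without it. Durations are roughly exponential, so the mean of N arrests has a relative standard error near 1/√N. Six vehicle arrests give about 40%, too imprecise to establish unchanged duration.

6. She should compare drugs with vehicle in the same implanted mice, report preoperative rates alongside, and score wheel running and inactivity for general behavioral changes. An increase that remains below the preoperative rate may partly reflect reversal of the procedure's suppression.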